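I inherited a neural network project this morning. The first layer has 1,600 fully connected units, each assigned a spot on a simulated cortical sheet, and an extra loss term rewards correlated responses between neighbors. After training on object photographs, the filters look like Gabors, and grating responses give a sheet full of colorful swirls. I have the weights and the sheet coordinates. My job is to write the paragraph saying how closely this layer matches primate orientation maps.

A quick pinwheel count could credit this layer with primate organization that it lacks. Cortex is smoothly retinotopic, but nothing in our loss guarantees that. Far-apart swirls might watch the same pixels at orthogonal orientations, leaving a salt-and-pepper mixture in visual space.

So my main figure must put each unit where it looks. I'll fit Gabors, drop those whose mean absolute error exceeds 12.5% of the filter's range, and draw unsmoothed dots at the fitted centers, colored cyclically by orientation.

For numbers, I'll use four, five and six equal orientation classes. A class with M members gets B ≈ M equal spatial bins and a score D = Σ p log(pB), where p is each occupied bin's share. I'll rank that among 10,000 uniformly random sets of M points. An ordinary or low score counts against the match. A high one might just reflect crowded centers, so it must also beat orientations shuffled among those centers.

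I should confirm that planted domains with realistic scatter are detectable, too. Pinwheels enter my paragraph only if domains survive in image coordinates.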